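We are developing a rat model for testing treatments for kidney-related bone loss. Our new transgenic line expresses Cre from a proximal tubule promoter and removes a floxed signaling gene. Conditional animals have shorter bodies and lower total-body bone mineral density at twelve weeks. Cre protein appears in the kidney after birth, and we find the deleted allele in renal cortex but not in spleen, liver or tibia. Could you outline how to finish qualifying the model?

Most people would add serum chemistry and accept the negative tibia as clearing the skeleton. However, the tibia derives from lateral plate mesoderm, vertebrae from somites, and spinal cord from neural tube. A short embryonic pulse of Cre could permanently alter either of the last two, whenever renal expression begins. Malformed vertebrae could then shorten the trunk and raise or lower projected density.

In mice, the kidney driver γGT-Cre can recombine in spine while sparing long bone. That evidence is narrow and does not establish what your rat line does, so check directly, giving priority to the first three steps.

1. Collect renal cortex, tibia, lumbosacral vertebrae, spinal cord and tail vertebrae as separate samples. Add intestine and endocrine organs.
2. Run excision PCR on several rats, including any with deformities. Screen for germline deletion in ear or muscle, since a tail band might reflect regional activity.
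3. Inspect tails from birth and radiograph spines even when the rats look normal. Tabulate curls, wedging and fusion by genotype. Focal defects present at birth suggest a developmental cause.
4. Report limb length and density apart from spinal and total-body values. If the spine carries the deletion, flag body length and total-body density as potentially confounded. Base the systemic argument on excision-negative bones, supported by phosphate, calcium and hormone measurements.
5. Map any spinal recombination with a Cre reporter in embryos and adults. Check whether those cells express your gene, because deletion may be harmless if they never do.
6. Repeat with an independent or adult-induced tubule driver. A defect that vanishes despite comparable renal dysfunction suggests an extrarenal or developmental origin. If you breed null/flox rats, include Cre-negative null/flox controls.

Local and renal effects can coexist, so a positive spine need not disqualify the model. It would, however, change which endpoints you can trust for judging treatments.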